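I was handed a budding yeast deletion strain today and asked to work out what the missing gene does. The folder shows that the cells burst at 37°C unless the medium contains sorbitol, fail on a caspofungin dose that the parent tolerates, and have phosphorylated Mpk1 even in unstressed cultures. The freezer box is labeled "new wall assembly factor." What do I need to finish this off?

So far I only know that the wall is under stress. A cell that hoards glycerol would push too hard on its wall and reinforce it through Mpk1. Sorbitol would ease the pressure, and caspofungin would block the reinforcement. The label could be backwards, and putting the gene back would rescue either way.

I need three results.

First, I'll suspend washed log-phase cells in water at an A600 near 0.7, add Zymolyase 20T to 150 µg/ml, and plot A600(t)/A600(0) against the parent's curve. Water alone is a shock, so each strain gets an enzyme-free tube.

Second, I'll assay intracellular glycerol per unit of culture density without stress, using fps1Δ as my high control.

Third, I'll delete GPD1 and GPD2 together, since losing just one may not suppress, and recheck all three phenotypes.

Fast digestion, normal glycerol and no rescue would support the label. Slow digestion, high glycerol and rescue would point to glycerol homeostasis. I want agreement, because a faulty wall can become hard to digest through remodeling. For now I'll write "constitutive wall stress, cause unresolved."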